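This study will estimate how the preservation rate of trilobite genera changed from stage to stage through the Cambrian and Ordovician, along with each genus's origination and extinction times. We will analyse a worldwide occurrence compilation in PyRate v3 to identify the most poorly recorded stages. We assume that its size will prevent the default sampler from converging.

A quick Gibbs run with Gamma heterogeneity among lineages (-mG) could present a temporary plateau as the final preservation rate. That combination produces occasional late jumps in some large genus-level brachiopod and bivalve datasets. In those groups, omitting -mG brings preservation rates and lineage times into almost exact agreement with Metropolis-Hastings. We will therefore begin with Gibbs sampling without -mG and verify its behaviour on trilobites.

We will generate ten age-randomised replicates and select the preservation model with -PPmodeltest, using -pP 1.5 0 for the time-variable Poisson model. Chains will run for 10 million iterations with 10% burn-in, and longer if needed to raise effective sample sizes above 200.

Because omitting -mG does not guarantee consistent replicates, we will examine traces from beginning to end and superimpose preservation rates for every stage. Large discrepancies will trigger reruns of the two least similar replicates on the same ages with fresh seeds. Chains that conflict on the same ages will count as unconverged.

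We will rank stages using only converged, pooled replicates, and specify that the model gives all genera within a stage one preservation rate.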